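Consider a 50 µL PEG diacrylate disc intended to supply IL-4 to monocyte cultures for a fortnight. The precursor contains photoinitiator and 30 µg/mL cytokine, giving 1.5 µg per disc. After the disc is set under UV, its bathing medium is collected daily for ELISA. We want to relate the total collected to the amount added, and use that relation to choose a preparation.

Suppose radicals disable up to a mass L of the added mass M. The recoverable fraction is then at most max(0, 1 − L/M). This unproven model explains why concentrated proteins can emerge almost completely while dilute cytokines barely register.

To eliminate L, cure and wash the disc before it meets protein. Then soak it in 250 µL of 2 µg/mL IL-4 for 24 hours at 37 °C. Because easy entry also means easy exit, include 5% 3-sulfopropyl acrylate potassium salt in the precursor. Its fixed negative charges stretch release of cationic IL-4 over weeks.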